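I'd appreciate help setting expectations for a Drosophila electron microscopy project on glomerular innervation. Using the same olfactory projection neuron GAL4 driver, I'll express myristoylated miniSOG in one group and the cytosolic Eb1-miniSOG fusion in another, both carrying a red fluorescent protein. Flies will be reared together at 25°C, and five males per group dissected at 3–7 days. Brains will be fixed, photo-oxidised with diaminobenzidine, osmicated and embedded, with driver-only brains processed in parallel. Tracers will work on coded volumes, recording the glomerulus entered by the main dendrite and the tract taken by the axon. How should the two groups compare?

The driver determines which neurons are labelled, while the fusion determines where the deposit forms within them. Myristoylated miniSOG should concentrate it along membranes, and Eb1-miniSOG should darken the cytoplasm. You are therefore viewing the same cells with two different staining patterns.

Could either fusion change the wiring itself? Eb1 deserves a moment's thought because it binds growing microtubule ends, and a large excess could affect neurite growth. To change your result, though, it would have to send a main dendrite into another glomerulus or an axon down another tract. These are robust, stereotyped choices, governed by lineage, transcription factors and guidance receptors. Tagged Eb1 and myristoylated reporters are routine labels in fly neurons, and any modest effects of expression are more likely to involve fine branching or bouton shape, which you aren't scoring. MiniSOG also needs strong blue light to generate much reactive oxygen, and that comes after fixation. Misrouting is therefore unlikely to affect this comparison.

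The two labels may differ in how easily the thinnest twigs can be followed, but main dendrites and axons are large enough to trace with either. Shared rearing conditions, sex and age range leave little else to separate the groups, and the circuit is established by 3–7 days. Driver-only brains should show ordinary osmium contrast without labelled projection neurons, giving your tracers a reference for background. Five males per group is reasonable for such consistent, categorical features.

**Expect the two groups to match.** The main dendrites should enter the same glomerulus, or set of glomeruli, and the axons should take the same tract. For typical uniglomerular excitatory projection neurons, that is the medial antennal lobe tract, running to the mushroom body calyx and lateral horn.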